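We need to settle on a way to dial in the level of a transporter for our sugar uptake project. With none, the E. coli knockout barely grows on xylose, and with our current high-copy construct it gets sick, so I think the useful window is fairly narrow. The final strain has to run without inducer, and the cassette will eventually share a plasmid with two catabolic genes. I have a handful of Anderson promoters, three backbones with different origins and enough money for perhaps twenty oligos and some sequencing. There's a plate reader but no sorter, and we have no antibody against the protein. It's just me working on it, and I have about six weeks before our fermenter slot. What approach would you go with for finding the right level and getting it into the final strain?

I'd build a small RBS library directly in the final plasmid and let growth on xylose pick the level. Growth reports both too little and too much transporter, so you don't need an antibody or sorter. Include the catabolic genes from the start, because adding them later could shift the optimum.

Use your lowest-copy stable backbone, ideally pSC101 or p15A, and give the transporter its own promoter and terminators. Pair one weak and one medium Anderson promoter, such as J23114 and J23106, with a degenerate RBS encoding 16 to 32 variants across roughly a hundredfold predicted range. The RBS Calculator and RedLibs can help with the design, and the whole build should take about ten to twelve oligos.

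Allow two weeks for cloning, recovering transformants on glucose so there is no selection for uptake yet. In week three, screen about 180 colonies in the knockout, using your fermentation medium with xylose. Wash the precultures, start at an OD600 of about 0.02, and follow growth for 48 hours alongside empty vector, your current construct and the wild type. Match the fermenter's xylose concentration, since the best level depends on it.

In week four, retest the best eight in triplicate flasks, comparing lag, growth rate and final density. Sequence the top three plasmids in full and retransform them into a fresh knockout, which catches winners that were really chromosomal suppressors. Use week five to passage them for about 40 generations and freeze stocks, leaving week six spare. Between similar performers, take the one with lower predicted expression, as it is more likely to stay stable.

If the best clones sit at one end of the range, shift the promoter a step and repeat. If few grow well, enrich the pooled library through two or three xylose passages before picking. And if library cloning stalls, or the catabolic genes aren't ready, build your handful of promoters individually with one moderate RBS on the final backbone, then retest the best three once everything is assembled. Keep the 40 or so bases upstream of the promoter unchanged during that assembly, scar included. RNA polymerase contacts that DNA, so even a new four-base junction can shift a short promoter as much as tenfold and put you outside your window.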